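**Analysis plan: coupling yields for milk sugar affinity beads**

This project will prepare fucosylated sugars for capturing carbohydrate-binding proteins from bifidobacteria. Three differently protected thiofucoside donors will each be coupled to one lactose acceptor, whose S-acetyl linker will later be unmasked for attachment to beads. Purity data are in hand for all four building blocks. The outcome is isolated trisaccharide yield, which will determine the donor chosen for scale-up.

Donors will be compared under preactivation, with the acceptor added last. The linker is a thioester and is probably vulnerable to thiophilic promoters. Conventional premixing could therefore push all three yields toward zero and lead us to reject donors capable of about 70%.

Each donor will be treated alone in dry dichloromethane over sieves at −78 °C with 3 equivalents of AgOTf and then 1.0 equivalent of p-TolSCl. Its consumption must be documented by TLC before 0.9 equivalent of acceptor is introduced. Mixtures will be warmed to −20 °C over one hour and quenched with diisopropylethylamine. Runs with excess p-TolSCl or residual donor will be repeated.

Yield will be calculated as moles of purified product divided by moles of acceptor. Only material with the correct mass and S-acetyl resonances near 2.3 ppm (proton) and 195 ppm (carbon) will count. Loss of acceptor will not be scored as coupling.

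Because the effect is documented for few substrates, each pairing will be piloted. If the activated donors decompose too quickly, sulfur will be installed after glycosylation.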